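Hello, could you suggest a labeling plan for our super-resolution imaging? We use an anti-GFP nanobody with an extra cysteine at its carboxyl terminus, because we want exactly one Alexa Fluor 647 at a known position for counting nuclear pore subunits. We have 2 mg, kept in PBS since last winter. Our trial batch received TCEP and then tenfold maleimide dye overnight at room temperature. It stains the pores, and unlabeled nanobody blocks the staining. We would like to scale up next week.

Please establish that the terminal cysteine is free before scaling up. In PBS it may have linked your nanobodies into pairs, and such bonds occasionally resist TCEP. An overnight reaction can then put variable numbers of dyes on lysines, which would spoil counting while leaving staining specific.

First, test small aliquots by nonreducing SDS-PAGE, comparing no treatment, TCEP, and 10 mM DTT for 30 minutes at room temperature. Nobody can promise which will work for your construct. Because nanobodies have an internal disulfide worth preserving, also try milder DTT treatments, and choose the gentlest condition that removes the dimer and retains binding.

Second, reduce the batch, desalt it completely so that no DTT competes for dye, and label without delay. Use five equivalents for two hours at room temperature near pH 7.4, with nanobody lacking the extra cysteine as a negative control. Low yield means rechecking reduction and desalting, not incubating longer.

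Third, remove free dye, confirm roughly one dye per molecule, and request tryptic peptide mapping by tandem MS. Only the added cysteine should carry dye, with lysines, the amino terminus and native cysteines unlabeled.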